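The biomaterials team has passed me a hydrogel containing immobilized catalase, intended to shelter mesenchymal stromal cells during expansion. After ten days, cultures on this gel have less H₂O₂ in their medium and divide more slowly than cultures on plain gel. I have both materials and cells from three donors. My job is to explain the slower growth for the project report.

I could write that the cells lack the peroxide they need to divide, but that assumes their own production stayed constant for ten days. Dendritic cells developing in catalase can end up with a higher internal oxidant signal despite successful scavenging outside. The evidence is narrow, and I cannot carry that direction over to stromal cells, so I have to measure it.

On days one and ten, I'll assay the medium with Amplex UltraRed and peroxidase and stain cells from those wells with CellROX. Each material gets its own unstained control. For every donor, I'll divide the background-subtracted median on catalase gel by that on plain gel. Brighter cells alongside lower medium peroxide would not mean the enzyme had failed.

The deciding experiment is growth on both gels with vehicle or MitoQ, at a dose that dims the signal without killing cells. If this intracellular antioxidant closes the gap by restoring growth, I'll suspect excess oxidants. If it slows growth on plain gel, depletion becomes more plausible. Either way, CellROX cannot tell me which oxidant is involved.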